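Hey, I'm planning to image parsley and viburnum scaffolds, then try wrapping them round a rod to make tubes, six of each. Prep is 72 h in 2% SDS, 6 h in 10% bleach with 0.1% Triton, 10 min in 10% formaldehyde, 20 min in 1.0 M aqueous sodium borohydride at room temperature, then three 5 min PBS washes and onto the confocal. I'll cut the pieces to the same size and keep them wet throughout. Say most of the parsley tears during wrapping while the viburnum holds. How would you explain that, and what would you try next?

That 1.0 M borohydride is a strong quench, alkaline and fizzy, so could it weaken the walls? It reduces aldehydes and ketones without cutting or crosslinking cellulose, and 20 minutes at room temperature is mild beside six hours of bleach. It's unlikely to explain the tearing.

I'd put the difference down to leaf structure. Parsley is thin, with delicate veins, so little supports it once the cells are cleared. Viburnum generally has a thicker blade, tougher cuticle and stronger, lignified veins.

I'd make the tubes from viburnum. If you need parsley, try a wider rod, roll several layers on a wet backing sheet, and stop bleaching as soon as it clears.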